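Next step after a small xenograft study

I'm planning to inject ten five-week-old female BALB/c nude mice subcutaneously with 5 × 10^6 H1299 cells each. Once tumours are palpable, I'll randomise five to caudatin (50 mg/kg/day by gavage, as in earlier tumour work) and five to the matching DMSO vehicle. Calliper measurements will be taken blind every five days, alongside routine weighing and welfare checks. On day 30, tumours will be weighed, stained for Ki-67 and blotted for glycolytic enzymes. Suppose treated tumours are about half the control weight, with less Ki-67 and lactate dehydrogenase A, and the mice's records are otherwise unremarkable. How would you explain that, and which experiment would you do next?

Both groups share the gavage, handling and DMSO, so those effects should cancel. Drug toxicity would not, and a sick host can grow smaller tumours. However, illness severe enough to halve tumour mass would usually show as weight loss, failure to gain weight or poor condition, especially in young, growing mice. Unremarkable records leave mild liver injury possible but make it an unlikely explanation.

The harvested tumours also differ in size. Larger tumours tend to be more hypoxic, and hypoxia induces lactate dehydrogenase A, a difference that a loading control cannot remove. This could account for some of the blot result, but it does not undermine the growth inhibition.

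The likeliest explanation is that caudatin slows H1299 tumour growth by reducing proliferation, with reduced glycolysis as a plausible but unproven mechanism. The next experiment is a rescue test in cultured H1299 cells at matched density and oxygen. Measure lactate dehydrogenase A, glucose consumption and lactate output per cell early after caudatin, before growth diverges, then compare proliferation in cells overexpressing the enzyme and empty-vector controls. Early suppression plus restored growth would support a causal role, whereas restored enzyme activity without restored growth would point to other targets.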